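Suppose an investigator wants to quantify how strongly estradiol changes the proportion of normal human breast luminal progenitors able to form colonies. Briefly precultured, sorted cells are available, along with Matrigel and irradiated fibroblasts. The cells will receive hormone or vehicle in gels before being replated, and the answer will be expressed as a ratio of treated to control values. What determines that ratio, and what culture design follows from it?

Omit fibroblasts from the treatment gels, because they alter the ratio's denominator.

Define frequency as F = colonies / epithelial cells plated, and the response as R = F(estradiol) / F(vehicle). Let b be the vehicle frequency of densely seeded progenitors alone. Estradiol brings this to about 2b, so R is near 2. Feeders nearly double the vehicle frequency themselves. If the hormone doubled it again, R would be preserved, but it adds only a modest increment. R falls to a little above 1, and a substantial response appears marginal.

The design therefore needs a baseline that holds without feeders. Seeding 50,000 of these progenitors on 50 µL of polymerized, phenol red-free, growth factor-reduced Matrigel in a 96-well plate provides one for two weeks. Spend the first week in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.

For the second, use phenol red-free SF7 with ethanol for the denominator or 10 nM estradiol for the numerator. A third arm combines estradiol with 500 nM fulvestrant, which removes the gain by antagonizing the receptor. Dissociate all gels and obtain F in identical colony assays, where feeders remain appropriate. R describes frequency and does not give absolute progenitor yield.

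The same algebra supplies a local check, needed because laboratories obtain different results. Measure R from one sort with and without 200,000 feeders per well. Hold progenitor numbers constant, since the small response with feeders applies to sparser gels and density may contribute. Larger F(vehicle) and smaller R with feeders signal masking.

Finally, genes need not move together, so flat PGR and TFF1 alone cannot show unresponsiveness. After 48 hours of estrogen depletion, give spare gels hormone or vehicle. Take PGR, GREB1, H19 and ESR1 as a tentative panel at 24 hours, with day seven optional.

Adopt R from dense, feeder-free gels as the primary measure.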